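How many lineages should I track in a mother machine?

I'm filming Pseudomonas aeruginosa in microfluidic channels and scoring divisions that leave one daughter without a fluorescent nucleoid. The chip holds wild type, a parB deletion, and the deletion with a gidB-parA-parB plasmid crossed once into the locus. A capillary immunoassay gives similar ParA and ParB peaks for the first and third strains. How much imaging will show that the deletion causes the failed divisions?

The words "crossed once" matter more than your sample size. Your third strain still contains vector, duplicated sequence and the deletion allele. A strain like that can remain defective in segregation and motility while its Par proteins look normal, and extra imaging would only measure the failure more precisely.

Your immunoassay averages a population, just as a Western does. ParA and ParB stabilize each other, and too much or too little disturbs partitioning, so small imbalances or mistimed expression could go unseen. That explanation is unproven, and the observation comes from one null in one background. Keep your integrant on the chip to see whether it improves.

Before filming, add a strain with the native locus restored:

1. Use an exchange vector with sacB, remaking the integrant if yours lacks counterselection. Select loop-outs on sucrose, then use PCR and sequencing to exclude remaining backbone, duplication and deletion.

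2. Run all four strains with the same feed and equilibration time. Minimal medium and stationary phase both raise the mutant's anucleate fraction.

3. Score roughly 1,000 cells to see the mutant defect and no fewer than 5,000 to argue for complete recovery. With no events in N independent observations, the 95% ceiling is about 3/N. Sample many channels, and keep per-division rates distinct from per-cell fractions.

4. Run separate swim and swarm plates. Faster elongation on the chip cannot stand in for either.

5. Measure both proteins again and immunostain ParB. Most growing wild-type cells have two to four symmetrically positioned foci.

If the repaired strain divides normally, the cause lies in the region you replaced, regardless of the integrant's behavior. If it doesn't, investigate second-site mutations. Repair cannot separate ParB from effects on its neighbors or partner. To address the ParA loss that accompanies a null, also film a truncation that keeps ParB's first 90 residues and has verified ParA levels.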